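A hasty reader, seeing fewer S100B-stained cells at the side of a mouse's corpus callosum, would report fewer astrocytes. Yet this marker, which catches nearly all GFAP-positive astrocytes at the midline, is missing from many lateral ones. A change of cell type can look like a change of number.

Likewise, three DNA variants identify the livestock lineage of Staphylococcus aureus CC398 common in Europe and North America. A separate animal lineage in China types as human, so livestock association is undercounted. Both tests earned trust on one variety and were then asked to count them all.

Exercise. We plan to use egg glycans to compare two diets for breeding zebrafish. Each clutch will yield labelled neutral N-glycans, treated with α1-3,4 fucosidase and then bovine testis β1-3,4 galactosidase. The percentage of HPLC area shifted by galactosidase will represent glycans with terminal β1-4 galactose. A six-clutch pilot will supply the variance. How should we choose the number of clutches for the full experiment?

Solution. The calculation rests on one enzyme counting every variety. The galactosidase corresponds to the stain or DNA test, and galactose on GlcNAc to the familiar variety. The overlooked one is a known zebrafish feature, the Galβ1-4Gal cap. Percentages will read low wherever fully capped glycans occur, and a diet that increased capping could seem to remove galactose. More clutches would only make that error more precise.

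The cap resists bovine galactosidase and also protects the antenna's fucose, so the pretreatment cannot rescue it. Repair the measurement first. Run LC-MS on the pilot, including both diets, and flag hexoses beyond three core mannoses and one galactose per antenna. Examine flagged peaks by MS/MS and confirm linkage against authentic standards. Add confirmed capped glycans to the total, keep unresolved area separate, and calculate clutch numbers from the variance of the revised percentages.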